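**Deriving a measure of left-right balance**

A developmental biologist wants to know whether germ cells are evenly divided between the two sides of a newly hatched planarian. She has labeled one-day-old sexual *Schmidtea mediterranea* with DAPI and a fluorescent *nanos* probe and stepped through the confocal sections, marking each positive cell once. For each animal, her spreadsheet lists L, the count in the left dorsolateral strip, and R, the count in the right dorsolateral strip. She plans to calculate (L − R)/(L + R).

A probe reveals cells containing its target, whatever their identity. An observed *nanos* count N therefore consists of G germ cells and S other expressing cells:

N = G + S.

Germ cells also express *piwi-1*. If f is the fraction of *nanos*-positive cells with that second marker, then:

G = fN, and the overcount is N/G = 1/f.

The value of f depends on location. In the ventral area beside a day-old hatchling's brain, where ovaries form, many *nanos*-positive cells lack *piwi-1* and are probably somatic. There f is roughly 0.4, the overcount is about 2.5-fold, and one must count double-positive cells.

Both of her columns come from dorsolateral tissue, where testes form. Essentially all *nanos*-positive cells there express *piwi-1*, so S is approximately zero, f is approximately one, and G ≈ N on each side.

Her planned index therefore holds as written:

A = (L − R)/(L + R).

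She should calculate A from each animal's raw counts and report the mean with a confidence interval. Zero represents an even division of male germ cells.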